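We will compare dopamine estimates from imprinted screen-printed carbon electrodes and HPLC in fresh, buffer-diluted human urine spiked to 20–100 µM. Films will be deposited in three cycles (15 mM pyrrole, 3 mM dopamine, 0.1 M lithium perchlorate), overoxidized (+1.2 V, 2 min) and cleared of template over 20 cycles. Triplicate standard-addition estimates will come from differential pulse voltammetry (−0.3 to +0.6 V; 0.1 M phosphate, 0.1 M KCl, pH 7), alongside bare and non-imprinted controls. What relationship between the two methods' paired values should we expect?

Polymerizing pyrrole around dopamine leaves sites that can rebind it once the template is removed. Overoxidation adds oxygen-containing groups that favour cations, so at pH 7 the film admits protonated dopamine while tending to exclude ascorbate and urate. Standard addition then calibrates each electrode in the sample itself, compensating for differences in film sensitivity and for proportional suppression by urine.

Standard addition cannot remove current from another compound oxidizing under the dopamine peak, and urate is the main candidate because urine contains roughly millimolar amounts. To bias the comparison, it would have to both cross the film and overlap that peak. Dilution lowers its concentration, the film discriminates against it, and it typically oxidizes roughly 0.1 to 0.2 V more positive than dopamine. Against a 20–100 µM spike, its contribution should be small. Endogenous dopamine, roughly a few micromolar at most before dilution, is measured by both methods.

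We therefore expect the paired values to lie close to the line of identity, with a slope near one, a small intercept and somewhat more scatter from the electrodes. Additions will be kept within the linear response range, and both sets of results will be expressed at the same dilution. Agreement will be judged from recoveries and paired differences, since correlation alone can conceal bias. The bare and non-imprinted controls will show how much the coating and imprinting each contribute. Agreement would support using the sensor for spiked urine across this range.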